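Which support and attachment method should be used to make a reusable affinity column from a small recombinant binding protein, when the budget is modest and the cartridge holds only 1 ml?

I'd use cross-linked 4% beaded agarose and attach the protein covalently, buying the resin already NHS-activated. Agarose has low background binding and pores large enough for most targets, and the amide linkage survives repeated elution. At 1 ml per column, a small pack goes a long way.

Dialyse the protein into 0.2 M sodium bicarbonate, 0.5 M NaCl, pH 8.3, removing all Tris, glycine and imidazole. Start with 2 to 5 mg per ml of resin, since crowding wastes ligand, especially with a large target. Wash the resin with ice-cold 1 mM HCl, add the protein immediately, and rotate for 2 hours at room temperature or overnight at 4 °C. Block with 0.5 M ethanolamine, pH 8.3, for 2 hours, then alternate pH 4 and pH 8 salt washes three times. Check coupling by gel or Bradford assay of the supernatant, because released NHS absorbs at 280 nm.

If there are lysines near the binding site, add a single terminal cysteine on a short linker and couple to iodoacetyl agarose, which orients the protein through a stable bond. Reduce and desalt it just beforehand, taking care with any native disulfides. CNBr-activated agarose is usually cheaper and works well if slight leakage is acceptable. A cellulose- or dextran-binding fusion on the matching beads is cheaper still for many columns and needs no chemistry, but it requires recloning, and the beads may saturate with too little ligand for its better orientation to compensate. With only 1 ml, rank resins by ligand density in nmol/ml multiplied by targets bound per ligand. I'd avoid His-tag attachment, which leaches and fails under acid elution.

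Try 100 µl of resin first and measure how much target it captures, as that matters more than how much ligand coupled. Run the finished cartridge at 0.2 to 0.5 ml/min with filtered samples. If your proteins tolerate it, elute with 0.1 M glycine, pH 2.5 to 3, into a tenth volume of 1 M Tris, pH 8.5. Re-equilibrate promptly and store at 4 °C in PBS with 0.02% azide, and you can reasonably expect dozens of runs.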